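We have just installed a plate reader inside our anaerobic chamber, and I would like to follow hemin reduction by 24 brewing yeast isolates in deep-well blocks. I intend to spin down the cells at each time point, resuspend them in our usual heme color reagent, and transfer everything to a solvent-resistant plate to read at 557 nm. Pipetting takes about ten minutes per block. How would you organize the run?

Organize it around brief, mild contact with the cells. If your reagent is 40% pyridine, ferrous signal will build while wells wait, probably from lysis, so pipetting order could masquerade as strain differences.

Use 10% pyridine in 0.2 M NaOH, in batches small enough to centrifuge after 1–2 minutes. Move the supernatants to a fresh plate before increasing pyridine to 20%. Read repeatedly, add dithionite, and take the before-to-after A557 ratio. Because plates are an adaptation, put the same isolate first and last, and check that both readings match and stay level.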